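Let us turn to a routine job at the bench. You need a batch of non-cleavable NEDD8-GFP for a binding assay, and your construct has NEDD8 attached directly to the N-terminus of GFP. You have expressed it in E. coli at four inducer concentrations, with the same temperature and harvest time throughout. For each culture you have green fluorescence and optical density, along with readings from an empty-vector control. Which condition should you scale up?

Use the fluorescence readings to choose, just as you would for an ordinary GFP fusion. Subtract the medium blanks, divide fluorescence by optical density, and subtract the corresponding value for the empty-vector culture. That estimates expression per amount of cells. Multiply by the culture's optical density if you want to compare yield per volume, and make sure that the readings lie within the instrument's linear range.

When would this construct give us trouble? In mammalian cells, NEDD8 placed directly before GFP leaves the protein nearly dark, so a large rise in protein produces little extra signal. There you would put a spacer of eight residues between the domains and check fluorescence against protein on a blot.

But our cultures are E. coli, where the direct fusion is fully bright. You have no reason to reclone it or to calibrate for that loss of signal. Take the condition with the best yield, scale it up, and check the purified protein on a gel as you normally would.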